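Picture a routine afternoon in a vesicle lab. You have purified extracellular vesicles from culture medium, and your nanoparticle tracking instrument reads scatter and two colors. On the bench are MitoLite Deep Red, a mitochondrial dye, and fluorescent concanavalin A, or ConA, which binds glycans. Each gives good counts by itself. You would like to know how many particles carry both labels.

Most of you would pipette both into the tube at once, since they have different targets. Do that, and MitoLite detection can almost vanish, taking your double positives with it. ConA might block access or quench the dye, but neither explanation is proven.

So give MitoLite a head start. Incubate it with the vesicles in the dark at room temperature. An hour is a reasonable guess. Then add ConA without washing, continue to about two hours in total, dilute and measure.

Now, how do you know it worked? Prepare single stains from the same material, matching volumes, concentrations and each dye's exposure time. In each channel, divide the fluorescent concentration by the scatter concentration. Then divide that fraction in the dual stain by the fraction in the single stain. We call this retention. Even with the head start, you may lose up to about a third of your MitoLite positives. If the loss exceeds replicate variation, lengthen the first incubation or use less ConA. The evidence is limited to this pair, so measure retention for any other.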